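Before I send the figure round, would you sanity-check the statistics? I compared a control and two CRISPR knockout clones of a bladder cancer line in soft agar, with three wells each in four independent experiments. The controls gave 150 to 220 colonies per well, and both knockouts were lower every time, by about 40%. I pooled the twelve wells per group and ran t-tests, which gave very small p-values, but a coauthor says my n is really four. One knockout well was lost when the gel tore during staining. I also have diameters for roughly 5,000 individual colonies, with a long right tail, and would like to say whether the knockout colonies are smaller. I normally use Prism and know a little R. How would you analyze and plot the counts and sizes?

Your coauthor is right: n is four. Wells within an experiment are technical replicates, so pooling them overstates your evidence. A consistent 40% drop may well hold up anyway.

Average the wells for each group in each experiment, using the two remaining wells where the gel tore, and note that loss in the legend. Take logs of those means and enter them in a Prism Column table, with four rows for experiments and three columns for groups. Run repeated-measures one-way ANOVA, assuming sphericity, with Dunnett's test comparing each clone with control. Matching removes the shared variation between runs, and back-transforming the differences gives ratios with 95% confidence intervals. Keep the clones separate, because their agreement is part of your evidence. Avoid normalizing every control to 100% before an ordinary ANOVA, and skip the Wilcoxon test, which cannot give a two-sided p below 0.125 with four pairs.

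For size, n is also four. Take the mean log diameter in each well, which handles the right tail, average those within each experiment and group, and run the same analysis. Back-transformed, this compares geometric mean diameters. If you prefer R, use lmerTest with log(diameter) ~ group + (1|experiment) + (1|experiment:group) + (1|well_id), giving every well a unique ID, then emmeans for the comparisons. It should give much the same answer, so Prism is enough.

Plot the counts as four experiment means per group, colored by experiment and joined by lines, with individual wells faintly behind. For sizes, use violins on a log axis with the four geometric means overlaid. State in the legend that tests used the experiment means.

Check that the same minimum colony size applied throughout. Slower growth can push knockout colonies below that cutoff, lowering the count while hiding some of the size difference. Describe the size result as applying to colonies above the threshold, and see whether both conclusions survive a somewhat lower and higher cutoff.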